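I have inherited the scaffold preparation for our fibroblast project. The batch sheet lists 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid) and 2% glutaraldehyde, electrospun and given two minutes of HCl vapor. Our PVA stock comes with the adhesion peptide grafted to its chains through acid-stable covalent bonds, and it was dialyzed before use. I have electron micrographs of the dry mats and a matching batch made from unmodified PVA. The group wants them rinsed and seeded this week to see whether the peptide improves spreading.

My first question is what holds the peptide in place once these fibers get wet. If it had simply been stirred into the spinning solution, the cure would stabilize the fibers while leaving the peptide free to escape. An initial wash in water or medium would then cost essentially all the adhesion benefit. That is the case for putting dry, cured mats straight into 1 M NaOH for 12 hours.

Our peptide is already bonded to the polymer by a linkage that tolerates acid, and dialysis has removed the unbound material. Crosslinking the PVA therefore ties it into the network. I have no reason to expose it to strong alkali, so I will use the ordinary preparation.

1. I will keep both batches dry until I am ready to process them together.
2. I will rinse out the acid with buffer, then change into culture medium repeatedly until its pH stays at the fresh value.
3. I will mount the mats in eight-well plates and give them 12 hours of ultraviolet light.
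4. I will condition them in DMEM for 6 hours at 37 °C. Since the recipe includes glutaraldehyde, I will also test extracts of spare pieces for cytotoxicity.
5. I will seed 50,000 fibroblasts in 500 µL per well, setting up separate plates for counting and imaging.
6. After a few hours, I will shake the counting plate at 50 rpm for 10 minutes and quantify the cells on the mats and in the liquid. Without shaking, weakly settled cells would make the unmodified PVA look adhesive too.
7. I will image the other plate on days one and two, comparing spread layers with rounded aggregates.

The unmodified batch, washed identically, is the right control. I can start rinsing today.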